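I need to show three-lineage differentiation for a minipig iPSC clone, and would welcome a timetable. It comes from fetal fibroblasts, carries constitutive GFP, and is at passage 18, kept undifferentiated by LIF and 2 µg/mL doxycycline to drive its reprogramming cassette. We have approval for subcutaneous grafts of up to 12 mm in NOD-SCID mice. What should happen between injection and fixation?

The timetable turns on the fact that your clone's self-renewal is supplied from outside. Forming a lump in an animal need not end that kind of dependence, so cutting the supply can undo weeks of growth in days.

For pig grafts of this type, about seven weeks on doxycycline may be needed to approach 10 mm, and one week off can halve the diameter. They probably still rely on the cassette. If you induce briefly and then wait a month, you could reject a capable clone simply for lack of tissue. The evidence is limited to one line, so trust your calipers over the calendar.

Inject 1.5 million cells per mouse into at least six mice, since perhaps half will form tumors, and provide 2 mg/mL doxycycline in the water from that day. As each tumor nears 10 mm, move its host to plain water and measure daily. Fix it seven days later, bringing that forward if it halves in diameter or falls to 5 mm. Don't wait for regrowth. A week can be enough to detect βIII-tubulin, smooth muscle actin and SOX17, each of which should overlap with GFP.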